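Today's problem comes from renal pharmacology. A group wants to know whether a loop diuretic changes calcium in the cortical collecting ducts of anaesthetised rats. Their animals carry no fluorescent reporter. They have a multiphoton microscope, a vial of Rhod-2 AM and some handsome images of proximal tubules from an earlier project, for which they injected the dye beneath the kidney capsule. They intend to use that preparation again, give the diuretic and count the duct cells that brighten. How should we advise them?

The first thing to change is where the dye goes. In mice, subcapsular Rhod-2 AM lights up proximal tubules while collecting ducts stay nearly dark, even with sulfinpyrazone to inhibit dye export. Poor access is the likely reason. An empty cell gives you a flat line whatever its calcium does, so deliver the dye by micropuncture. The evidence is qualitative, and you will need to pilot the following amounts and inspect the loading in rats.

Bring the kidney out and hold it steady within reach of a micromanipulator. Dissolve the dye in DMSO, dilute it in saline to 100–200 µM, and fill a sharp glass pipette whose tip is a few micrometres across. Give a filterable green tracer intravenously and watch for surface segments that fill late. Those are distal. Enter one, or the interstitium beside it, and infuse slowly. If the capsule blisters, you are too shallow. Repeat at several sites, withdraw, and allow about 30 minutes for ester cleavage.

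Now find branching tubules with a cobblestone lining. Their own cytoplasm must clearly outshine that of ducts in uninjected tissue, and fluid must still be moving through them. Adjust the dose and site until both hold. Discard injured cells and those with mitochondrial speckling.

Record at about one frame per second, for as long before the drug as after it. Subtract background and divide each cell's signal by its resting level between peaks. Why so much baseline? Because untreated cells can flash to roughly three times that level, and you could easily credit the flash to your drug.

Compare changes in mean signal and peak frequency against vehicle, with each rat as one replicate. Measure luminal diameter too, since a diuretic could raise calcium simply by increasing flow. End with local ATP before declaring any cell unresponsive.

Finally, drop the cell count, because patchy loading makes it unreliable, and check that the signal lasts through your session. Prolonged imaging is better done with a genetic indicator.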